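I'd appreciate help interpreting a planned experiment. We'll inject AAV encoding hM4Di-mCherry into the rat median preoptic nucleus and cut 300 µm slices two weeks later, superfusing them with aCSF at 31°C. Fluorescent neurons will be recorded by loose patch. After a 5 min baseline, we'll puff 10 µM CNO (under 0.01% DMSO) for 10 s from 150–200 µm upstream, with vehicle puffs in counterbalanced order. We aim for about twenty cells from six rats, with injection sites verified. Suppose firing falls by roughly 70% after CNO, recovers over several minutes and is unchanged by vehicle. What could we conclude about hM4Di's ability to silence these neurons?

Consider what one of your neurons experiences. It has had two weeks to express the receptor, and after slicing it sits in warm, flowing aCSF. Loose patch leaves its cytoplasm intact, so the GTP and G proteins that hM4Di needs are not washed out. It then meets a brief pulse of CNO, diluted on the way from the pipette. Gi signalling reduces its excitability, and firing returns as the drug clears and signalling subsides. Recovery over minutes fits that sequence and argues against rundown, while the vehicle puffs exclude pressure and DMSO effects.

The neuron and its neighbours also carry native receptors, and micromolar CNO can interact with some aminergic and muscarinic ones, which vehicle cannot test. To explain your result, however, a diluted 10 s pulse would have to remove most of the firing consistently across cells and rats. That is a lot to ask of weak off-target binding, when the same pulse should readily activate an overexpressed hM4Di. Conversion to clozapine is mainly a concern with systemic dosing and should be negligible during a local puff. Recording from mCherry-only slices would establish specificity directly, and I would expect little response there.

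You could reasonably conclude that CNO strongly and reversibly inhibits these hM4Di-expressing neurons, very probably through hM4Di, so the construct works as intended. Describe it as roughly 70% suppression of spontaneous firing in slices, since some firing remains and the degree of inhibition in the intact rat will depend on dose and synaptic drive.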